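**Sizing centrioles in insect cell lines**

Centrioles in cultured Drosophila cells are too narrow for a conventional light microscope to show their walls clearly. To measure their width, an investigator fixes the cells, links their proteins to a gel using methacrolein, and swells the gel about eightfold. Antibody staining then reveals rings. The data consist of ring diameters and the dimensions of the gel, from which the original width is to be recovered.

Keep the methacrolein step to 7–10 minutes at 0.1% and 37 °C, washing promptly before gelation. The hour or more customary with other anchors restrains dense structures. Centrioles end up about 15% smaller after 20 minutes, and after several hours they expand only about fivefold, so dividing by eight understates their width. Very short exposure also limits expansion. Because this timing may not transfer exactly to insect cells, check that expanded diameter divided by an independently known native diameter, for the same marker, equals the gel factor.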